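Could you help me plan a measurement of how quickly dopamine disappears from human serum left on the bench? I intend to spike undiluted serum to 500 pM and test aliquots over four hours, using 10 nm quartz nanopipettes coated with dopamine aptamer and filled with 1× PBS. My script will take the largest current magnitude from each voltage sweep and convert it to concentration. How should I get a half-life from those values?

Change the script before fitting anything. The largest current lies at negative pipette bias, but this sensor reports dopamine through a fall in the smaller current at positive bias, in serum as well as PBS. Your present extraction could give a level time course even while dopamine disappears.

1. Save complete sweeps from −0.5 to +0.5 V, pipette relative to bath.
2. Extract the current I at +0.5 V. Calculate S = (I − I₀)/I₀, taking I₀ from repeated readings in dopamine-free serum.
3. Calibrate each tip with freshly spiked serum standards, confirming the downward response. Expect only about a tenth of the current to be lost at saturation.
4. Locate the usable range in serum. In PBS the sensor responds at femtomolar to picomolar levels and saturates around 1 nM, so your spike may need lowering.
5. Follow a blank for four hours to measure drift.

Then convert S to concentration C and plot ln C against time. If the plot is straight, with slope −k, report the half-life as 0.693/k.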